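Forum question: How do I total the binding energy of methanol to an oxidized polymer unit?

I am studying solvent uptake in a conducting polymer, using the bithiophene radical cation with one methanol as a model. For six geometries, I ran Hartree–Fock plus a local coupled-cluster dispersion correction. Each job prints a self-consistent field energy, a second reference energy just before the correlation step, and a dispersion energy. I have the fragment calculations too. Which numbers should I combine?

Best answer: You get two reference energies because this scheme, HFLD, first runs unrestricted Hartree–Fock (UHF), then builds quasi-restricted orbitals (QROs) for the dispersion step. Only that step needs a restricted determinant, so use the earlier energy:

ΔE_int = E_UHF(complex) − E_UHF(radical) − E_UHF(methanol) + E_disp(QRO).

Compute both fragments in the full basis of the complex for the counterpoise correction.

Using QRO energies throughout looks tidier, but dispersion hardly changes with the reference, whereas the Hartree–Fock term does. For aromatic radical cations with water, expect QRO energies to add over half a kcal/mol of error. For other systems, the references tend to perform similarly on average, so UHF remains the default. Its poor reputation in MP2 does not transfer to HFLD.

Do read ⟨S²⟩ for the complex and the radical. If either exceeds 0.75 by roughly 0.2 or more, also calculate the QRO and restricted open-shell totals. That threshold is only a warning. The evidence for a UHF advantage is narrow, so check one methanol geometry against DLPNO-CCSD(T).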